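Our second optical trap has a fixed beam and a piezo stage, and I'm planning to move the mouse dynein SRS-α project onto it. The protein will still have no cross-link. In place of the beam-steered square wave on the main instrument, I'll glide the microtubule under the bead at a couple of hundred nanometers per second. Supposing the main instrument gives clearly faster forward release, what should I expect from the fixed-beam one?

Each event on the fixed-beam instrument will be a bond that forms, takes up load gradually and ruptures, so I get a breaking force. On the steered instrument, load arrives almost at once and holds, so I get a lifetime. For this fusion, those protocols give different answers. I should expect similar backward rates, lower forward rates and no detectable asymmetry after the move. I can't pin that on gentler loading alone, because sampling and analysis change too.

I'll take one preparation to both instruments. On the stage-driven one, I'll aim for a nominal 5.6 pN/s in each direction, select attachments starting from zero force, and fit their final 200 ms for the actual loading rate. Above 0.5 pN, multiplying that rate by the rupture-force probability density and dividing by the surviving fraction gives the unbinding rate.

Bonds will break near 1 pN, so I'll need enough jumps near that force for a meaningful overlay. If the forward rates separate there, I'll keep the datasets apart and report both as showing protocol dependence.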